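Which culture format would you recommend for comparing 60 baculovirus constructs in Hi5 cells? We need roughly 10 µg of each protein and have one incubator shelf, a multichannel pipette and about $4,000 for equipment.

I'd use 24-deep-well blocks with 4 mL per well and two wells per construct. Six blocks hold all 60 in duplicate, leave four wells each for controls, and should fit on one shaker. Pooling duplicates gives 10 µg from anything with a purified yield above about 1.25 mg/L. A 96-well block suits your multichannel better, but a 0.5 mL culture would need to yield 20 mg/L.

Infect log-phase cells, above 95% viable, at 1 to 1.5 million/mL in serum-free medium. Use an MOI of about 2, or start with 1% by volume of untitered P2. Grow at 27 °C under breathable seals, with humidification, at about 250 rpm on a 25 mm orbit, and harvest at 48 to 72 hours. First run one block with a known expresser at three virus doses alongside a flask. If the block lags or cells settle, increase the speed or drop to 3 mL.

If your shelf doesn't shake, put roughly $2,500 to $3,000 toward a compact, humidity-tolerant shaker with block clamps, probably refurbished, and check that its motor doesn't warm the incubator above 27 °C. Spend the rest on blocks, seals and filter plates. If it already shakes, buy clamps and an adjustable-spacing multichannel. Check that your centrifuge carriers take deep blocks, too.

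Assuming His tags, purify in a 96-well filter plate with about 25 µL of nickel resin per sample and elute in 60 to 100 µL. Keep duplicates separate until you've compared them on a gel against BSA standards, since contaminants inflate absorbance readings at this scale. For secreted proteins, choose a stripping-resistant resin, because insect medium leaches nickel.

Vented 50 mL bioreactor tubes holding 15 to 20 mL are better if you expect only 0.5 to 1 mg/L, though they take more handling and space. Otherwise, screen everything in blocks and save enough virus to regrow the few weak expressers in tubes or 50 mL flask cultures.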